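Can delivering a gene alter the tissue that receives it? I've been reading about cotton seedlings, where bacteria carry reporter genes into leaves. Strains differ in signal for unknown reasons, but the stronger ones also switch on a wound gene more sharply. What seems general is that living recipients react to delivery, and the readout can include that reaction.

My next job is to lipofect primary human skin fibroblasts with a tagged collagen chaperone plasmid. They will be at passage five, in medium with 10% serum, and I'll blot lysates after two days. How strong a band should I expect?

Plasmid replaces the bacteria here, and innate DNA sensing replaces the wound response. I suspect a faint band, which I might blame on an unstable protein. Cotton can't give me that direction; it comes from primary endothelial cells, where sensing probably suppresses transgenes through TBK1/IKKε.

In those cells, 5 µM MRT67307, which inhibits both kinases, raises expression four- to fivefold in complete medium. Fibroblasts need their own test. I'll try zero to 5 µM with 2.5 µg DNA per million cells, and with double that DNA. I'll add inhibitor at lipofection, replenish it when I remove the complexes at four hours, and wash it out at 24. If my suspicion holds, the 48-hour band should be stronger than without inhibitor.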